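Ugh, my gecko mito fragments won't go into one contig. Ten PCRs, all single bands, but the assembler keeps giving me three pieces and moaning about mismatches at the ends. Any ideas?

Most likely there's still primer sequence or ragged base calling on the ends. Remove the primers, quality trim at about Q20 and reassemble with a minimum overlap of around 25 bp.

If it still splits, map the pieces to a related gecko mitogenome and look at the traces at each failed join.

- Clean peaks that disagree throughout an overlap suggest one fragment is a nuclear copy (NUMT) or from another sample, and either can give a single band. BLAST it and translate with the vertebrate mitochondrial code. Frameshifts or internal stops point to a NUMT, though their absence doesn't exclude one. Reamplify with new primers, ideally from a long-range product. If you suspect a swap, redo both sides of the join from the original extract, since the odd fragment is occasionally the one from the right gecko.
- Pieces that don't reach each other mean a real gap, often because Sanger reads didn't cover a long amplicon. Design primers about 150 bp inside the good sequence and bridge it.
- Traces that turn messy after a homopolymer or control region repeat suggest slippage or length heteroplasmy. Sequence from the other side, or clone the product.
- Ends that match somewhere unexpected could reflect a duplication or rearrangement, which some geckos have. Check with a PCR across the junction.

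Don't loosen the mismatch limit to force a join, as you could build a chimera. If it stays stubborn, nanopore sequencing of two or three overlapping long PCRs should settle it.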